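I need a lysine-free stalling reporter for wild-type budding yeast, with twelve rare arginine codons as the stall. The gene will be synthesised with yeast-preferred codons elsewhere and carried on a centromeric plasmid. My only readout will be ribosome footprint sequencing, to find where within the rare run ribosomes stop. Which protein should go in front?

Replacement arginines could introduce extra stalls, but your preferred codons take care of that.

You are also altering a molecule to remove one property, which can cost it another. An origin recognition complex mutant meant only to stop ATP hydrolysis, for instance, also binds DNA poorly under stringent conditions. Likewise, lysine-free GFP accumulates badly, possibly because it misfolds and is degraded, and this stalled version gives no visible aggregates in plain extracts.

That misleads only when the answer depends on how much released protein survives. Your footprints record where ribosomes sit while the chain is still attached, and its later destruction cannot move them. Use the usual lysine-free GFP, place the twelve codons after it in frame, and map the footprints across the run as normal.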